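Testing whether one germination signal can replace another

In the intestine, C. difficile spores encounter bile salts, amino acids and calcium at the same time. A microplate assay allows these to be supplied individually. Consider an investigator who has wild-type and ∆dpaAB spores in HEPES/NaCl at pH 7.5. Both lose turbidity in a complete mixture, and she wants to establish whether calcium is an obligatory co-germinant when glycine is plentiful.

The crucial choice is to leave background calcium in the negative condition. As sole co-germinant, calcium is half-maximally effective at about 2–5 mM. At levels roughly a thousand times lower, it appears to do another job, probably as a cofactor. Thorough depletion abolishes both functions and makes an optional signal seem obligatory.

Use the mutant, since wild-type spores release calcium onto their neighbors. Supply 0.2% taurocholate and 50 mM glycine in buffer that has seen neither chelator nor resin, with or without 3 mM CaCl2. Germination in the unsupplemented wells shows that the calcium signal is unnecessary. Verify a shallow decline by phase-contrast microscopy.

Next, in fresh wells, find the smallest EGTA concentration between 0 and 50 µM that largely prevents germination. If it is 5 µM, compare no addition, 5 µM EGTA, 5 µM CaCl2, and both. At least partial restoration supports a trace requirement, unless calcium alone stimulates, in which case that dose cannot distinguish the roles.

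The cofactor interpretation remains provisional, because EGTA binds other metals and no target has been identified.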